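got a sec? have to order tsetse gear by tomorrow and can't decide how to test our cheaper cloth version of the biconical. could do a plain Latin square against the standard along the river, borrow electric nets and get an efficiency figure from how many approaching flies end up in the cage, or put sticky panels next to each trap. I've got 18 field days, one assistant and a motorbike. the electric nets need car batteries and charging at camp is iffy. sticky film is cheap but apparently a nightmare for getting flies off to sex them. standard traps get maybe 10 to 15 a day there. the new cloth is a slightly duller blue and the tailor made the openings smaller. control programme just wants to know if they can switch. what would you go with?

I'd go with the Latin square. The programme needs to know whether your trap catches about as many as the standard, and that measures it directly. Electric nets need dependable power, and sticky panels can intercept flies that would have entered, so skip both.

Order four of each trap plus a spare of each, with extra cages. Use eight sites at least 200 m apart as four pairs, swapping designs within each pair daily and randomising the order for each two-day square. Sixteen trapping days gives 64 trap-days per design and leaves two for setup and mishaps. At your catches, that should pin the ratio down to roughly 20% either way, depending on variability. Empty cages at the same time daily, record species and sex, and grease the poles against ants.

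Agree beforehand what is good enough, say a lower confidence limit above 70% of the standard catch. Estimate the ratio with a negative binomial model allowing for site and day, and report cost per fly too.

The duller blue and smaller openings could both reduce catches. If the tailor can easily match the standard openings, get that done first. Otherwise, add a version with corrected openings and run three-by-three squares at nine sites, which shows whether cloth or cut matters. Leave some cloth in the sun for a few months too, since fast fading could cancel the saving.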